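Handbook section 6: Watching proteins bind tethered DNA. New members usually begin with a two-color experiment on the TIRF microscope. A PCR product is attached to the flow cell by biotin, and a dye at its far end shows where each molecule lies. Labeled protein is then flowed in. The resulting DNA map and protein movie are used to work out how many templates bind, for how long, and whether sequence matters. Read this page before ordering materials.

Most people first try bleaching the DNA dye once they have their map. The spot vanishes, but the dye's remains are still there. A mapping dye can attract the protein's label, as reported for Atto633 with Atto565-Tris-NTA, and its remains might do likewise. Those events fall exactly on DNA and survive background subtraction. Our default is to remove the dye enzymatically.

1. **Design a restriction site, such as NdeI, about six bases from the labeled primer's 5′ end.** This is the essential decision, because it lets the dye leave on about ten nucleotides. Biotinylate the opposite primer.
2. **Prepare a matching template with mutated recognition elements, and test-digest both.** Each must be cut once, so that the footprint and flanks stay anchored.
3. **Put both in one field.** They then experience identical conditions. Tell them apart by color or by mapping between loadings.
4. **Image DNA and fiducial beads briefly.** A bleached molecule could otherwise pass for a cleaved one.
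5. **Digest with the lasers off and the stage still.** This preserves the map. Find the enzyme amount and time at which spot loss levels off, using a no-enzyme lane for reference. Roughly 95% loss is a reasonable goal.
6. **Wash, reimage, and correct drift.** Enzyme, fragments, and digestion buffer could disturb binding. Drop any remaining spots, since they still carry dye.
7. **Record before injecting protein.** This catches the first arrivals. Match them to the map within a radius based on measured offsets, about 40 nm if registration is precise.
8. **Stain a spare digested lane.** This shows that dark positions still hold DNA.
9. **Challenge cut and uncut control DNA with labeled protein and, separately, free label.** The evidence covers just one dye pair on polystyrene, and its size, mechanism, and survival after bleaching are unknown. If you find no difference, skip future digests.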